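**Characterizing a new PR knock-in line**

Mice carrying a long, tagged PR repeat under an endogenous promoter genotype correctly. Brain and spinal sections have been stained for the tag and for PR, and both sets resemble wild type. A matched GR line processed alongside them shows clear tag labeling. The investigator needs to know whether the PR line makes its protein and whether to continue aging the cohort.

**Likely explanation:** The protein may be expressed but undetectable in sections. Both stains rely on accessible epitope, so two negatives do not prove absence. Evidence is limited, and both conformation and low abundance remain possible causes. No staining remedy is established.

**Checks:**

1. Compare the lines by quantitative RT-PCR, placing one primer across an upstream exon junction and one in the shared tag. Calculate 2^(−ΔΔCt) using a housekeeping gene and the GR line.
2. Homogenize unfixed tissue in RIPA buffer with 2% SDS. Sonicate, centrifuge at 13,000g for 20 minutes at room temperature, and collect the supernatant.
3. Test it with a sensitive PR sandwich immunoassay, including wild-type and GR tissue. This result carries the most weight.

**Action:** If lysate is positive, report expression with undetermined localization and present the negative images beside the RNA and protein data. Continue phenotyping, because neurons can be lost without visible polyPR. If lysate is negative, examine assay sensitivity and repeat integrity.

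**Scope:** Short, overexpressed polyPR and patient inclusions can be stained, so do not expect blank sections there.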